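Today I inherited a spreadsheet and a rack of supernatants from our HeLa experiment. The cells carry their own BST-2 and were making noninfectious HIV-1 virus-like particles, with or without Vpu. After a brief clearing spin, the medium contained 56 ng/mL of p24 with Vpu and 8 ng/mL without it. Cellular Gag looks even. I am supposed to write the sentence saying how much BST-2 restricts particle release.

These readings arise from p24 that budded in particles plus p24 that reached the medium in free form. Without Vpu, BST-2 holds particles back, while the free material may keep coming. Most of my 8 ng/mL could thus be non-pelletable, and this sevenfold difference might be nearer thirtyfold for particles. I cannot assume so, since other groups' experience is inconsistent, but the rack lets me check.

After saving input aliquots, I will give equal volumes three hours at 23,000 g. I will measure nanograms in each pellet and leftover supernatant and confirm that they sum to the input. The number I want is pellet p24 with Vpu over pellet p24 without it, allowing for cellular Gag. It will stay near seven only if similar proportions pellet. Titrating the Vpu pellet on a blot will test that number and expose unequal Gag cleavage.

For now my draft says, "Supernatant p24 was sevenfold lower without Vpu, and the particle effect is probably at least this large." I will give no percentage retained, and I will add that this covers only the restriction Vpu relieves.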